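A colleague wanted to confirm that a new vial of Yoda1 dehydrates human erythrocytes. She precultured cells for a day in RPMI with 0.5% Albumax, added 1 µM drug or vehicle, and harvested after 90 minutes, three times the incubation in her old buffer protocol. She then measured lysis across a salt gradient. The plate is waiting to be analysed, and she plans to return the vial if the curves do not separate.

How soon Yoda1 moves a fragility curve depends on what the cells are suspended in. At 1 µM, half an hour suffices in saline with 2 mM calcium, whereas RPMI/Albumax requires around 6 hours. Her harvest falls within the first 3 hours or so, when even a good vial should give superimposed curves.

The likely explanation is that RPMI's 0.42 mM calcium limits Gardos channel activation, and water leaves only when potassium loss outruns sodium gain. That explanation is unproven, and the timing has little replication behind it, so she should bracket the onset herself.

She should repeat the incubation at 37 °C and collect paired drug and vehicle samples at 30 minutes and at 3, 6 and 24 hours. Alongside, she should dose cells for 30 minutes in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4.

For each pair, she can subtract the vehicle's half-lysis tonicity from the treated value. A negative difference in saline clears the vial. If saline also shows nothing, she should check both drug and assay.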